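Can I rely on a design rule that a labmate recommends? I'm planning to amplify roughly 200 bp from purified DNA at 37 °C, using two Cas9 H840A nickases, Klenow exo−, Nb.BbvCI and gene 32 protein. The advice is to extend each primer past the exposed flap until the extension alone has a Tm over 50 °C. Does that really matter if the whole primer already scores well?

Yes, you can rely on it under those conditions. Overhangs above that threshold support exponential amplification, and weak or absent ones don't, regardless of the whole primer's score. The design works for targets of your size in PCR fragments and purified human and soybean genomic DNA. The mechanism isn't settled, but that doesn't alter what you should order. After the nicking-site tail and flap-binding segment, add an estimated 15–25 bases matching the duplex between the Cas9 sites. Score those bases separately, and lengthen each primer's extension until it clears 50 °C.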